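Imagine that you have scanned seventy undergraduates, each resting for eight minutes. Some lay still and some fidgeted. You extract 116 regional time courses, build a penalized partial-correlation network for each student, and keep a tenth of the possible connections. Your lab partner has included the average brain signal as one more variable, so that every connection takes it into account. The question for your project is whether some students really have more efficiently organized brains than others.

Your efficiency scores will probably still reflect fidgeting. Graphical lasso is sensitive to motion at roughly 5–25% density, becoming largely insensitive only in denser graphs, and your partner's extra variable does essentially nothing about that. Perhaps the penalty suppresses its edges, though nobody has established why. What helps is removing the signal first. For each region, fit x = a + b·g + e, with g the brain average, and build the network from the residuals. The evidence is narrow, so correlate efficiency with mean framewise displacement both with and without that regression.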